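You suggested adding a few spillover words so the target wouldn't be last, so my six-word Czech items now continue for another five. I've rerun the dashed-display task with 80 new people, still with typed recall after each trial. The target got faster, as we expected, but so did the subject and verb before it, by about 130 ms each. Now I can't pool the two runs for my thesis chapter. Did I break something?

Probably not. The likeliest cause is a side effect of my suggestion that I should have flagged: in a dashed display, lengthening sentences can make even the earlier, unchanged words much faster, and 130 ms is a plausible amount. Typed recall doesn't prevent this. The reason is uncertain, but the dashes reveal length from the start, so readers may budget less time per word when more are coming. The target's speedup therefore can't all be credited to removing wrap-up.

The other candidate is a faster sample or a changed setup. Compare any practice items or fillers that were identical across runs. Similar times there point to item length, whereas a speedup there too means either different readers or a task-wide strategy. More paraphrasing in the recall of the first six words could suggest a strategy shift, though longer sentences are also simply harder to remember.

For the chapter, report two experiments, without using the short run as a baseline for the long one. You can still analyze them jointly using log times on the shared words, with run and its interaction with condition as predictors. A general speedup doesn't invalidate comparisons between equally long conditions within each run, and the second is your cleaner test because the target isn't last.

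If you need to establish the cause, give about 40 new people both lengths, counterbalanced across items, in one dashed block and one centered word-by-word block. An early speedup only with dashes implicates visible length. The effect may not survive mixing lengths, so if neither block shows it, randomly assign people to one length. For future runs, I'd keep the spillover words and use centered presentation, with comprehension questions unless recall is central to your thesis. Still match total length across anything you'll compare, since hiding it may not remove the effect.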